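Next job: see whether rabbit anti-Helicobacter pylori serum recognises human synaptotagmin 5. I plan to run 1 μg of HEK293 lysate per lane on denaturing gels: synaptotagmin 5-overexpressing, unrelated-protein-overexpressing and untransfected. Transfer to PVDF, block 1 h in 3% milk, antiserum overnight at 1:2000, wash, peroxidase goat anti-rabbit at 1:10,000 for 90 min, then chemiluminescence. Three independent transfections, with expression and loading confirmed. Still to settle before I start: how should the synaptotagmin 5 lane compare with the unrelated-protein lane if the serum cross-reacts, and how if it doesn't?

If the serum cross-reacts, the synaptotagmin 5 lane should have a band at roughly 45–55 kDa, plus any tag, that is absent or much weaker in the unrelated-protein and untransfected lanes. It should line up with the band on the expression blot. If the serum doesn't cross-react, the lanes should look alike at that position. Bands shared by all three are background recognition of HEK293 proteins.

Direct binding of the secondary to synaptotagmin 5 would mimic a positive. However, that would require goat anti-rabbit IgG, at 1:10,000 on a milk-blocked membrane, to recognise a denatured human protein unrelated to immunoglobulin. This is very unlikely, and general stickiness towards abundant protein should also show in the unrelated-protein lane.

The straightforward comparison therefore holds. A selective band in all three transfections means the serum recognises synaptotagmin 5. Matching lanes, with expression and loading confirmed, mean no detectable recognition of the denatured protein at this dilution.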